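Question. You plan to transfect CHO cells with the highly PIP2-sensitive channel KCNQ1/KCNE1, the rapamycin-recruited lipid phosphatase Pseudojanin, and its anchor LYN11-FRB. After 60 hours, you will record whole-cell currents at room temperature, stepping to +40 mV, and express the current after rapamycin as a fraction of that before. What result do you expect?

Model answer. The design counts an uninduced system as inactive. Such systems often retain some activity, which a sensitive target turns into a large effect. Flies whose gene knockdown is supposedly repressed until adulthood, for example, can emerge already impaired because repression is partial.

Here the enzyme has 60 hours in which to consume PIP2, probably reaching the membrane from the cytosol. The starting current may therefore be tiny, leaving rapamycin little to remove. A ratio near one would wrongly suggest independence from PIP2.

Pseudojanin is active before recruitment, and with its anchor can almost abolish this current. Laboratories report mixed results, so test for this before trusting the ratio. Without rapamycin, record 10–25 cells each with active or phosphatase-dead Pseudojanin plus anchor, two minutes after break-in. Select by fluorescence, keep cells with little current, and compare current per unit capacitance. If the active group is lower, report that loss and apply the ratio only to the surviving current.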